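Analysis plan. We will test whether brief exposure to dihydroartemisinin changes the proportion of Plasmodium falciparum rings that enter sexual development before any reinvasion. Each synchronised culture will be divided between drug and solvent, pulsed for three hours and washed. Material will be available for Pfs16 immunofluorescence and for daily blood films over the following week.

The primary outcome will rest on gametocyte morphology. Pfs16 positivity can climb in the treated cycle with no detectable gain in developing gametocytes, and neither solvent nor antibody controls exclude this. Because the supporting evidence is sparse, we will compare treated-to-control ratios for both readouts from the same cultures.

N-acetylglucosamine will be added at washout on day 0. For each arm, percentage conversion will be 100 × day-4 gametocytaemia / day-1 parasitaemia, with the latter measured before schizont rupture. Only unmistakable D-shaped or elongated forms on Giemsa films will qualify. Gametocytaemia will also be tabulated, since a smaller denominator alone can raise the rate.

Pfs16 will be a secondary outcome, scored at about 48 hours in an aliquot held with the egress inhibitor ML10. An increase confined to it will be reported as marker positivity without demonstrated conversion.

We will use doses that most parasites survive in a parallel unblocked culture, and read later films from both arms for delayed gametocytes. A null finding will apply only to rings within the exposed cycle.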